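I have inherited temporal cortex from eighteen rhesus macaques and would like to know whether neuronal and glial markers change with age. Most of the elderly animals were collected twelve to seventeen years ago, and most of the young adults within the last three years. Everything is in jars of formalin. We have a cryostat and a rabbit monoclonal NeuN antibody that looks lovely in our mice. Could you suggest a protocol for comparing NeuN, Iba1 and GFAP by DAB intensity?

Your oldest animals have also spent longest in formalin, so storage could imitate aging. Prolonged fixation tends to weaken NeuN and Iba1 staining and can strengthen GFAP, which looks much like neuronal loss with gliosis.

The NeuN antibody is your biggest decision, and neither clonality nor success in fresh mouse tissue settles it. In human cortex, rabbit monoclonal Abcam ab177487 can go nearly blank by about five years, while mouse monoclonal ab104224 can remain usable for about twenty. The evidence is limited, laboratories disagree, and macaques may differ, so verify this yourself.

1. Cut 50-μm cryosections from your longest- and shortest-fixed blocks. Pilot ab104224 beside your current antibody, and try at least two antibodies for each glial marker.
2. Put the floating sections in tubes of 10 mM citrate with 0.05% Tween 20, pH 6.0. Heat in boiling water for 20 minutes and cool on ice.
3. Quench peroxidase, permeabilize for one hour in 50% ethanol, and block for two hours in 10% goat serum with 1% albumin.
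4. Incubate in primary for 18 hours at room temperature, starting ab104224 at 1:5,000.
5. Apply biotinylated secondary at 1:200 (anti-mouse IgG for ab104224), then avidin-biotin complex, for one hour each.
6. Develop in glucose oxidase-nickel-DAB for about ten minutes. Choose a time that suits both extremes and keep it throughout.
7. Look for NeuN in nuclei and some cytoplasm across the gray matter. If only old blocks are blank, try another antibody. Cresyl violet can confirm that neurons remain, although it also fades.
8. Image at fixed settings, average fields per animal, and regress each marker separately on fixation years.

Compare animals with similar fixation times where possible, and otherwise include duration as a covariate. If the age groups barely overlap in duration, you will need additional specimens to separate aging from storage.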